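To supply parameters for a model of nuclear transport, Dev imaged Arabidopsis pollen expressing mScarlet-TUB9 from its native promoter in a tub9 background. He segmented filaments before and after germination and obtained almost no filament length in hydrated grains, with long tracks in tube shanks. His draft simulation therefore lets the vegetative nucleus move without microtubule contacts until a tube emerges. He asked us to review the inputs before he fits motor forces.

Images like these arise when a tubulin fusion marks polymer in tubes but remains diffuse in grains. This happens in Arabidopsis despite a pollen isoform, native promoter and mutant background. Hydrated grains actually build a microtubule cage around the nucleus and sperm cells, so Dev's zero would remove a real structure from his model.

He should postpone fitting and remeasure with the MAP4 microtubule-binding domain, as N-terminally tagged LAT52::mCherry-MBD. EB1 reporters are no remedy. The clone's provenance needs confirming, given conflicting Arabidopsis and mammalian attributions.

He needs a homozygous, moderately expressing line that shows filaments at both stages and retains ordinary germination, elongation and fertility. Those filaments should dissolve in roughly 15 minutes under 1.5 μM oryzalin. Because the approach rests on limited evidence and has not worked equally well for everyone, he should check both stages against β-tubulin immunofluorescence in wild type and exclude lines with excessive bundles.

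He can then segment again and rebuild the grain geometry. His TUB9 movies remain a useful cross-check in tubes, since MBD may label some populations preferentially.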